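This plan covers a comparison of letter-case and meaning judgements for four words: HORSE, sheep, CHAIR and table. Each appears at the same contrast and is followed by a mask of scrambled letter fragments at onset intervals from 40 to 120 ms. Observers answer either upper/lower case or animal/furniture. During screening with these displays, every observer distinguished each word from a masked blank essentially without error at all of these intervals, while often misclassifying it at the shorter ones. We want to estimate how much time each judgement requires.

The usual approach is to give all words identical settings and calibrate average classification accuracy. Its flaw appears when a mask makes some items vanish more often than others. If those items share a response in one task, observers can score above chance by giving that response whenever they see nothing, and detection must then be matched item by item.

Here, screening shows that every word is detected throughout the range we will use. Observers sometimes cannot tell what a word says, but they know it was there. There are essentially no unseen trials for a guessing rule to exploit, so we will keep the common settings and proceed as usual.

1. Pilot both judgements with the screened contrast and mask, pooling accuracy across words within each task.
2. Choose about five common intervals between 40 and 120 ms that cover the rising part of both accuracy curves, avoiding a set that leaves either task at floor or ceiling.
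3. Present every word equally often at each interval, in random order. Counterbalance task order and response keys across observers, and give equal practice on both tasks.
4. Fit each observer's accuracy in each task as 0.5 + 0.5[1 − exp(−(interval/α)^β)], where α sets the time scale and β the steepness. Plot the fits against the data to confirm that accuracy rises steadily, since U-shaped masking would need another curve.
5. Read off the interval giving 75% correct for each task, and subtract the case threshold from the meaning threshold within each observer.
6. Report the mean difference with a 95% confidence interval, bootstrapped across observers.

We will interpret a reliable difference as showing that one judgement needs more time before the mask for these words. The conclusion will be limited to this set, since case and meaning depend on different visual features.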